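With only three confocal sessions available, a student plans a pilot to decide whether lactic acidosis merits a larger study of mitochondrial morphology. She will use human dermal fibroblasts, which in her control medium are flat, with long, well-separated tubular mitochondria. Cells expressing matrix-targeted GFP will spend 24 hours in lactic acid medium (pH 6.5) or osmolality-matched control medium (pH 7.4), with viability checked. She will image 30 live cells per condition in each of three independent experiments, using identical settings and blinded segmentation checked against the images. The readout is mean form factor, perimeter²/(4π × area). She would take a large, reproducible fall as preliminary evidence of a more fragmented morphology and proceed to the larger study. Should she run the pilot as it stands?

Form factor describes the outline of each segmented fluorescent object, approaching one for a circle and rising with length and branching. A fall could therefore reflect shorter mitochondria, but also intact tubules that have become broken up in the image.

The most specific concern is that acid dims GFP, so that faint stretches might drop below threshold under identical settings. With a pKa near 6 for common variants, however, even a matrix that fell all the way to pH 6.5 would lose only about a quarter of its signal, and the matrix should stay more alkaline than that. Clearly imaged tubules should remain visible, and masks that split them would be caught by the blinded comparison with the images.

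Crowding or movement out of the focal plane could also distort outlines. Flat cells with well-separated tubules give a favourable baseline, and treatment-induced rounding severe enough to produce a large fall would be evident in those same images. The viability check addresses fragmentation caused by cell death.

Swelling or beading could lower form factor without true fission. That would matter for a claim about mechanism or physical continuity, but she seeks only preliminary evidence about morphology, and a pronounced change of that kind would also merit follow-up. Likewise, separating the effects of lactate and acidity belongs in the larger study, since the pilot asks about their combination and osmolality is matched.

Finally, the effective sample size is three experiments. That would be weak for a subtle effect, but it suits a decision that requires a large fall recurring across experiments, with 30 cells steadying each mean.

None of these concerns undermines the decision the pilot is meant to support. She should run it as it stands.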